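When one fault can fool two tests, their agreement is less reassuring than it looks. Consider tracing a calcium rise in neurons. One inhibitor implicates internal stores, and another seems to exclude entry from outside. But both are read in cell bodies, and can miss entry that probably occurs on the branches. Measuring uptake by the whole culture can reveal it.

**Exercise**

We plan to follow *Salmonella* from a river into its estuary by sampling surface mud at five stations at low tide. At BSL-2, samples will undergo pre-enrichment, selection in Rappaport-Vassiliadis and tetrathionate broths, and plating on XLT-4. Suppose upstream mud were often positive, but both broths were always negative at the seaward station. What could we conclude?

**Solution**

The seaward verdict comes from two procedures with a common bottleneck, and anything stopped there is invisible to both. The broths stand in for the inhibitors, and seeing only broth-tolerant bacteria is like watching only cell bodies. We could therefore mistake declining recovery for a decline in contamination. All we could conclude is that these broths recovered nothing there.

Surface-water *Salmonella* can fail in both broths yet grow when the pre-enrichment is streaked directly, possibly because the cells are stressed. Whether this happens in estuarine mud needs checking, and a healthy control strain cannot tell us.

At every station, streak the pre-enrichment onto XLT-4 on the day the broths are inoculated. Incubate at 37°C, read at 24 and 48 hours, and confirm up to three suspect colonies. One confirmed seaward isolate would overturn the apparent absence. Treat overgrown plates as uninformative, and report "not detected" only where the direct plate and both broths are negative.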